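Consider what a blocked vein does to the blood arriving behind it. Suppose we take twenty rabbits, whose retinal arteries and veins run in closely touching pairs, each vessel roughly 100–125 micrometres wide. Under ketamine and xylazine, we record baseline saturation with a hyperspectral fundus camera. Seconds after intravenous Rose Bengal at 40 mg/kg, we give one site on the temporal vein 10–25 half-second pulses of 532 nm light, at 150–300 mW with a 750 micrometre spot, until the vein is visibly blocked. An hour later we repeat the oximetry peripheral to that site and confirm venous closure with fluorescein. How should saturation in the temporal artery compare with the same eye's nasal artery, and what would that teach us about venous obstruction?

If only the vein closed, we might expect arterial saturation to stay near its baseline, since it is set in the lungs, or to slip as slowly moving blood gave up oxygen. But we have to ask what else the laser does. A local burn could distort the spectra at the treated site, which we largely avoid by measuring peripheral to it. Damage to the vessel supplying that region is another matter.

The artery and vein together span only about 200–250 micrometres, and our spot is 750 micrometres across. Centring it on the vein therefore illuminates the artery too. Seconds after injection, both carry abundant Rose Bengal, which absorbs green light and injures the endothelium. Faster flow offers the artery some protection, but repeated pulses sufficient to close the vein are likely to constrict or thrombose it as well. Blood stalled beyond that point will lose oxygen, and an emptied segment may give no usable reading. The nasal artery shares the anaesthetic and dye but escapes the light, so it cannot control for this.

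We would need early fluorescein frames to check arterial filling, and a much smaller spot where the vessels separate to have a chance of closing the vein alone. As designed, we should expect temporal arterial saturation to be lower than nasal, or unmeasurable, probably reflecting combined arterial and venous occlusion. We could not attribute that difference to venous obstruction.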